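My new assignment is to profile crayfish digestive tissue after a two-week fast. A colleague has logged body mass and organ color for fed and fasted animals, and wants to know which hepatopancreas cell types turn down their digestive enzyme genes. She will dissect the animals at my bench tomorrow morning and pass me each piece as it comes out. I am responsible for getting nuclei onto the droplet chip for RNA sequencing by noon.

I would worry about detergent if this organ had been frozen, because thawing can liberate nuclei that Tween then degrades. Tomorrow's tissue reaches me alive, with its cells still closed, so routine lysis is appropriate.

I will mince each piece on ice for five to ten minutes in salt-Tris buffer with 0.03% Tween-20, filter through 40 µm and 20 µm meshes, and dilute with cold wash containing RNase inhibitor. After five minutes at 500 g and 4°C, I will resuspend, check a stained drop for free, intact nuclei, and load.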